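Dear student,

Proteins often use one piece of structure for several jobs, so a mutation aimed at one job can spoil another and make the first look indispensable.

The gene regulator YAP is a good example. Its S94A mutation is used to disconnect the partner TEAD, but also loosens association with a second partner, SRF. In mammary cells the mutant loses responses that actually grow stronger when TEAD itself is depleted. Trusting a supposedly selective variant can thus reverse a conclusion.

Your proposal brought this to mind.

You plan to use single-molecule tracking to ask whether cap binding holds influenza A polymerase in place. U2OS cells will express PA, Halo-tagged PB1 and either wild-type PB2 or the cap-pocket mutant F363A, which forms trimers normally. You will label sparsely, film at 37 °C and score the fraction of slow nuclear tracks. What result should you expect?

You too are letting one variant speak for one interaction. F363A is your S94A, the cap is your TEAD, and the overlooked partner is RNA polymerase II (Pol II). I suspect you'll see fewer slow tracks, even if caps hold back very little polymerase. In 293T cells, F363A trimers lose most Pol II association and diffuse about four times faster by photobleaching, probably partly as a consequence. Your cells and method need their own check.

Depleting the intended partner works for YAP, but cells can't do without capped RNA, so you need a better mutant. Add F404A, which retains Pol II and wild-type mobility in 293T cells. Recover each complex from your cells through PB1 and compare endogenous serine-5-phosphorylated Pol II per complex. Since F404A keeps cap-dependent activity in some hands, establish that yours lacks both cap binding and cap-dependent transcription before taking normal tracks to mean that caps matter little.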